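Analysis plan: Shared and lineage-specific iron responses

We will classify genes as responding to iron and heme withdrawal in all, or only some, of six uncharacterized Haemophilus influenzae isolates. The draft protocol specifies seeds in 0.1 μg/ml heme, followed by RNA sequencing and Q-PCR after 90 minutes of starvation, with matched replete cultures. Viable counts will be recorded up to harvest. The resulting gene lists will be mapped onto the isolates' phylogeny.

Some strains seeded this way yield erratic RNA even at peak counts, which could make a shared response appear lineage-specific. We will therefore extend half-hourly counts to 150 minutes, and treat any decline as grounds to examine the harvested RNA. Before sequencing, triplicate 0.1 and 2 μg/ml seeds will be compared for yield, spike-in recovery and tbp1/gyrA regulation, with uneven recovery corrected first. The higher level gives consistent transcripts in sensitive strains. If any isolate needs it, all six will receive it, and genes will be classified only under a seed condition that all six pass.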